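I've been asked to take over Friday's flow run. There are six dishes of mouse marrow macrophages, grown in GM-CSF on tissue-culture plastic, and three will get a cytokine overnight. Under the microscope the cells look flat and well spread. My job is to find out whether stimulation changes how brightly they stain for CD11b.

Most people would put Accutase on and wait at 37°C for release. That can dim CD11b, though, and perhaps unevenly between my groups. I'll give it just ten minutes at room temperature, pipette the freed cells into cold serum-containing medium, and gently scrape the holdouts into cold PBS for pooling. Plenty will cling on, and I mustn't respond with heat or extra time. The evidence is thin, so I'll split off a test by requesting spare dishes to scrape after EDTA on ice, checking that my antibody stains both harvests equally brightly.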